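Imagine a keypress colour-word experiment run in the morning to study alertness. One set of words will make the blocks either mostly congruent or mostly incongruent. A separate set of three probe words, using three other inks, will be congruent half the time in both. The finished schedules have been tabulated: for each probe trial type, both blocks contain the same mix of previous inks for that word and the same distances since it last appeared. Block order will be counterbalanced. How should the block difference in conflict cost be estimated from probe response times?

Start with how a response time is composed. Let b be the time saved when a word requires the same response as at its last occurrence. Let mC and mI be the rates of such matches on congruent and incongruent trials. Then:

Observed conflict cost = underlying cost + b × (mC − mI).

Subtracting one block's cost from the other's leaves an extra term, equal to b times the between-block change in (mC − mI).

For three randomly ordered colours at two-thirds versus one-third congruency, that change is one half. In first blocks of that keypress Stroop design, adjusting for matches removes the block effect, although laboratories diverge enough that its users should compare adjusted and unadjusted fits themselves.

For these probes, the schedules make mC equal across blocks, and likewise mI. The extra term is b × 0 = 0. The distances are also equal, so the cancellation holds even if the benefit fades with lag, and it requires no assumption about the benefit's source.

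Fit the ordinary multilevel `congruency * block_type` model to correct probe response times and report its interaction.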